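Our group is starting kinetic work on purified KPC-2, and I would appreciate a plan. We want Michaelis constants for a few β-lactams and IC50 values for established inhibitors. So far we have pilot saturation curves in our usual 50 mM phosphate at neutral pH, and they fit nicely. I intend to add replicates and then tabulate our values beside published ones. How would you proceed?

More replicates would only sharpen a biased estimate. Phosphate probably sits in the pocket where KPC-2 binds the substrate's carboxylate, and it acts as a competitor with a Ki of about 7 mM. Your pilot Km values could be up to roughly eight times too high, and IC50 values will be inflated too. Nice fits are expected either way.

First, move to 10 mM HEPES containing 150 mM NaCl and 0.1 mg/mL BSA, set to pH 7.0 at your assay temperature. Make sure stocks contribute less than 0.5 mM phosphate.

Next, test for interference by repeating the saturation curves in 10, 30, 60 and 100 mM of each buffer, at identical pH and with NaCl making up the differences in ionic strength. If Km grows while kcat stays put, fit Km,app = Km(1 + [buffer]/Ki) and work well below that Ki.

Remeasure your constants instead of dividing by eight, because the shift depends on conditions and is best established for cephalothin. Finally, compare only with published values obtained in matching buffer, concentration and salt.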